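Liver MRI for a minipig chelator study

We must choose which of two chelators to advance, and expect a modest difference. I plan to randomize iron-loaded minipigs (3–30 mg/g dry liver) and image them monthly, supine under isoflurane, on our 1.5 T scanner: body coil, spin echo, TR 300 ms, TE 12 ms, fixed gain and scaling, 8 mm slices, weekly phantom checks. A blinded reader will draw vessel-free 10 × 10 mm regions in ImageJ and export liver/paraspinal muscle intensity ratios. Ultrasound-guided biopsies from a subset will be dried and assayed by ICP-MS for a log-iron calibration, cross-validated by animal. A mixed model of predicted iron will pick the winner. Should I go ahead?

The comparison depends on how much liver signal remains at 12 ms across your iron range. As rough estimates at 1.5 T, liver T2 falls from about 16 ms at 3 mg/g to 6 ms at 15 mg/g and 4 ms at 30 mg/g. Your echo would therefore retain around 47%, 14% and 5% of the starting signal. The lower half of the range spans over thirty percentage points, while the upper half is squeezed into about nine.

Your log-iron calibration suits that curvature, thick slices help preserve signal, and the biopsies will show whether the top of the range flattens. Still, a modest drug difference will be a small signal difference, so it is worth asking whether any step adds avoidable scatter.

Dividing by muscle is one candidate. It helps only if the scaling variation it cancels exceeds the variation that muscle brings. You have already fixed the scanner, coil, gain and scaling, and you track drift with a phantom. Muscle, however, has a long T1, so at TR 300 ms it is heavily saturated, and its signal may vary with composition and region placement. If, for illustration, liver and muscle each carried an independent 5% error, their ratio would carry about 7%. You would have doubled the measurement variance to correct a drift that may hardly exist, making the chelators harder to separate.

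I would keep the acquisition but have the reader export both raw means. Fit log iron against liver signal alone and against the ratio, then compare their errors in your cross-validation by animal before looking at treatment effects. Provided the phantom stays stable, use liver signal alone in the mixed model unless the ratio actually predicts the biopsies better.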